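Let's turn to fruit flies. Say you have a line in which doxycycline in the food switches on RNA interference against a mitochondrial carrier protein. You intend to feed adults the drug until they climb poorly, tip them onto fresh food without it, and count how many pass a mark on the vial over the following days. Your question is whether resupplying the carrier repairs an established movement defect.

A hasty report would say that the flies climbed again because the carrier returned, although nobody had measured the carrier and the new food had also removed a drug.

Adult mice with body-wide frataxin knockdown can gain weight and move better after doxycycline stops, while brain, heart and muscle are still severely deficient. One possible reason is that tetracyclines inhibit mitochondrial translation, which deficient animals may tolerate poorly. Another is that a little protein in the right cells is enough. Results differ between labs, and the drug's contribution in your flies is unsettled, so you must check your own line.

Blot heads and thoraxes separately as soon as climbing improves, alongside wild-type flies and flies still under knockdown. That tells you whether function runs ahead of protein. Healthy wild-type flies on doxycycline won't settle the cause, because they lack the deficiency.

To show that the carrier suffices, you need recovery during continued dosing. So cross in an RNAi-resistant copy under a separate switch, activate it after climbing declines, and keep feeding doxycycline. Score those flies beside identically treated siblings lacking the copy and beside your withdrawal vials.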